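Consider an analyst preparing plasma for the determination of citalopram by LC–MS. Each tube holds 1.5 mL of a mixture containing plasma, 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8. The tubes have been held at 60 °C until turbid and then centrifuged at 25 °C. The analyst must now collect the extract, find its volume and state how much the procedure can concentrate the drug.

The first task is to find the extract. With little or no salt, the surfactant-rich phase lies at the bottom and is easily recovered by decanting. With 20–30% ammonium acetate, it can instead be sandwiched between two aqueous layers. The greater density of salt solution probably contributes, but the surfactant cannot be assumed to float to the top.

Decanting such a tube leaves two liquids behind. Once solvent is mixed in, they can no longer be separated, and the sample is both weaker and saltier than intended. The order of operations therefore matters.

1. Hold a pilot tube to the light, count the layers and locate the viscous band.
2. Decant the liquid above the band and record its volume as Vupper.
3. If there is liquid below the band, insert a microsyringe to the bottom and withdraw it slowly, leaving the surfactant in place. Record this volume as Vlower.
4. Spin again to reveal any aqueous remnant, and remove it.
5. Measure the surfactant volume, Vs, and then dilute with ethanol.

The phase ratio equals Vs/(Vupper + Vlower), and the theoretical preconcentration factor equals Vsample/Vs. A report should define Vsample as either plasma or total mixture and take the ethanol into account.

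Suppose, for illustration, that Vs and Vlower were each 150 µL. The factor based on total mixture would be 1500/150, or 10, whereas decanting alone would give 1500/300, or 5. Every replicate could share this error.

To verify the preparation, analyze both removed layers for citalopram, obtain recovery from spikes made before and after extraction, and test matrix effects on their own.

When conditions can be chosen freely, begin at 10% salt, which usually sacrifices only a little recovery and avoids the syringe. For basic drugs, increase pH before salt. The three-layer pattern rests on limited evidence, and its onset between 10% and 20% is unknown, so inspect a fresh tube whenever the salt, surfactant, matrix, pH or temperature differs.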